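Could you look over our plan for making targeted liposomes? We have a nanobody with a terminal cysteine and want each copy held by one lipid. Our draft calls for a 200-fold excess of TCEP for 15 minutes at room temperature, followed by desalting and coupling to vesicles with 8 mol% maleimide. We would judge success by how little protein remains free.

Yield alone could mislead you. That reduction may also break the nanobody's internal disulfide, letting each protein pick up three lipids.

Reduce for just 5 minutes, or keep the 15 minutes but work on ice, then remove TCEP immediately. Replace half your maleimide-lipid with methoxy-PEG-lipid. On a gel of the quenched reaction before dialysis, divide the protein's mass gain by the PEG-lipid mass. Aim for one, with little protein left free.

The evidence for these settings is limited to one nanobody, so compare them with your draft conditions and check cell binding.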